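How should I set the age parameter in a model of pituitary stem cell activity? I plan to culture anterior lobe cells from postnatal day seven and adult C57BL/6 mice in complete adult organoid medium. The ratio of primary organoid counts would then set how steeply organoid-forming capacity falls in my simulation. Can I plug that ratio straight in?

That would make the decline too shallow, because complete medium suppresses day-seven yield with no detectable adult change. Run at least three preparations per age in both complete and reduced medium, matching seeding and counting day. The reduced version is supplemented serum-free base plus 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin. Stain the input for SOX2, and report yields per cell and per SOX2-positive cell. Treat your parameter as specific to its medium. Fit the reduced-medium ratio per stem cell, and use the complete-medium ratio as a sensitivity check.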